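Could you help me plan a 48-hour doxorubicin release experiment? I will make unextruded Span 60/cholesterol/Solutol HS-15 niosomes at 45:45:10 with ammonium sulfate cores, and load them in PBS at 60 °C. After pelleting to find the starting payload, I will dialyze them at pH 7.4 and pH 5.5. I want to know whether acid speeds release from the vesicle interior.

A quick release curve would rest on poorly filled vesicles and would treat everything in the pellet as drug from the interior. Hot PBS entraps only about a fifth of the dose in these niosomes. Room temperature together with pH 9 Tris gives over half. Heating in Tris roughly halves that again, probably because the gradient leaks away.

1. Dry 120 µmol of your membrane mixture from chloroform, hydrate above 53 °C in 5 mL of 120 mM ammonium sulfate, and sonicate.
2. Once it is cool, exchange 1 mL into 0.1 M Tris, pH 9.0, by gel filtration, collecting 5 mL. Also prepare vesicles with Tris on both sides, and a tube of Tris alone.
3. To nine volumes of each, add one volume of 1 mg/mL doxorubicin in saline. Leave them for an hour at room temperature.
4. Sample at the beginning and end. Keep part of each sample whole and pellet the remainder at 4 °C.
5. Dilute whole samples and supernatants equally in 1:1 isopropanol and Tris. Read at 482 nm against matched standards, and calculate percent entrapment as 100 × (1 − supernatant/total).
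6. Resuspend both kinds of vesicle without their supernatants and dialyze at each pH. Express cumulative release against each preparation's measured payload, correcting for the samples withdrawn.

The controls bear directly on your question. Tris roughly doubles measured entrapment over PBS at room temperature, yet about a third of the dose appears entrapped in it with no gradient. That could be bound or precipitated drug, which could mimic release as it comes back into solution. Suspect binding, precipitation or degradation if either control matches your preparation or total drug drops during loading.

Build the experiment on unheated Tris loading, and report the no-gradient curves beside the main ones before attributing any release to the core.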